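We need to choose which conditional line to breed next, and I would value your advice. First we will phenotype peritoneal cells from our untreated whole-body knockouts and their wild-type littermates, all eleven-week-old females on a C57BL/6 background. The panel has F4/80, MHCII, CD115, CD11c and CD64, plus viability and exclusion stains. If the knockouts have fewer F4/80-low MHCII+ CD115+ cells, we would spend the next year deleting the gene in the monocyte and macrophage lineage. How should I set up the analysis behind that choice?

A quick CD115 count could report a macrophage defect when the missing cells are probably dendritic cells, sending you into the wrong cross. The CD11c+ cells within your proposed gate include both kinds, and gating on CD64 will not untangle them.

Stain both genotypes for surface markers, then fix, permeabilize and stain for RELMα, with a fluorescence-minus-one control for the cutoff. Take live F4/80-low MHCII+ cells after excluding T and B lymphocytes, neutrophils and eosinophils. For each animal, your macrophage number is the CD115+ CD11c− cells plus the RELMα+ double positives, which are monocyte-derived. Your conventional dendritic cell number is the CD115− CD11c+ cells. Keep RELMα− double positives in a third column as probable dendritic cells. They may include monocyte-derived cells in which RELMα is still off.

Now compare genotypes twice, once leaving that column out of the macrophage number and once adding it in. A deficit seen both ways stands whatever those cells are, whereas a loss confined to that column does not demonstrate a macrophage defect. Commit to the macrophage cross on these data if the deficit survives both calculations.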